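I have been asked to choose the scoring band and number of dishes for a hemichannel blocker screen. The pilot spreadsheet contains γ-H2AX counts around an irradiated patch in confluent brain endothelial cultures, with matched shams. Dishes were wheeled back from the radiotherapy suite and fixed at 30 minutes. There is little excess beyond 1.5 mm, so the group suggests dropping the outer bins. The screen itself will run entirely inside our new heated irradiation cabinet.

Before I calculate anything, I need to know whether this pilot represents the screen. The pilot dishes rode a trolley, and the screening dishes will sit still. Cells seem to renew the bystander signal through messengers that collect just above the monolayer. Sloshing probably dilutes these, so the quiet outer bins may understate the response available for a drug to block. Wheeled shams cannot reveal this because they had no radiation-induced relay running.

I will request a fresh pilot with stationary and wheeled dishes, each with their own shams, all kept warm without medium changes and fixed at 30 minutes. I will specify 1.5–3 mm beforehand, calculate 100 × positive nuclei / total nuclei there, and subtract the matching sham. Stationary excess minus wheeled excess estimates the handling bias.

Then I will choose the band and calculate replication from the stationary mean and variability. Support for the movement effect is limited, and no general multiplier can rescue the old spreadsheet. For now the outer bins stay, and blockers will go in before irradiation.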